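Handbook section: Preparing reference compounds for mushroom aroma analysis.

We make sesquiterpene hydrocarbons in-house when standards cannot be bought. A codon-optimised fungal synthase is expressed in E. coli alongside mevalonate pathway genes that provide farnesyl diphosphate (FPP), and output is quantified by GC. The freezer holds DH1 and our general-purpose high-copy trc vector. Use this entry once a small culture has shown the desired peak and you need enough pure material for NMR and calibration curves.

1. Clone the synthase by itself under T7 on a higher-copy ColE1-type plasmid. This choice matters most. Our trc vector can leave cells short of enzyme despite optimised codons and a strong ribosome-binding site. Because unused FPP inhibits mevalonate kinase, additional synthase probably improves supply as well as conversion.

2. Use DH1(DE3) or another DE3 lysogen. Ordinary DH1 lacks the polymerase that reads T7 promoters.

3. Carry the route to FPP on a medium-copy p15A plasmid under lacUV5. This keeps its expression moderate and the two plasmids compatible.

4. Prepare a trc control with an identical host and upstream plasmid, and compare it before adjusting the medium. Gains range from slight to roughly threefold, and too few enzymes have been examined to predict a fungal one. Do not assume any gain with only the native MEP pathway.

5. Try several IPTG concentrations. IPTG induces both modules, so it cannot balance them independently.

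6. For preparative runs, fill flasks one-quarter full with Terrific Broth containing 4% glycerol. Add one-fifth volume of nonane to capture product, and grow at 30°C for 72 hours after induction. These conditions are a serviceable starting point.

7. Sample at 24, 48 and 72 hours. Titre equals overlay concentration × overlay volume ÷ aqueous culture volume. Allow for evaporation, which otherwise inflates the result.

8. Assay soluble synthase and intracellular FPP where possible. If enzyme and titre rise while FPP falls, the synthase was limiting. If FPP remains high, examine folding and catalytic speed. If it is low and titre is unchanged, examine precursor supply and expression burden.

9. Dry the overlay, concentrate it under reduced pressure and purify on silica with hexanes. We use nonane because it comes off far more readily than dodecane.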